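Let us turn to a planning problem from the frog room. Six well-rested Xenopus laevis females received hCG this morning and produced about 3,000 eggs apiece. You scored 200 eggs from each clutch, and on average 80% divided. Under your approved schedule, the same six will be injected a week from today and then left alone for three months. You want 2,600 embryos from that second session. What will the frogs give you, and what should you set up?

Most people predict fewer eggs of the same quality, since oocytes take weeks to grow. But the ovary carries a large stock at all stages, and these frogs should lay about 18,000 eggs again. What is more likely to slip is the fraction that can be fertilised.

So write down two forecasts. Egg number stays the same, and cleavage is multiplied by 0.65. Your 80% becomes 52%. Now divide the target by that proportion: 2,600 over 0.52 is 5,000 eggs. Had you trusted this morning's rate, you would have inseminated 3,250 and might have ended up with only 1,700 embryos.

Spread those eggs over several females, in separate dishes, because clutches vary enormously. Look at the first divisions promptly, and fertilise more if you are short.

Notice that my two forecasts are not equally secure. The evidence for the cleavage drop is thinner, and yours may be milder. Track both sessions over several cycles, and include rested females fertilised with the same sperm that day, so you can recognise a bad day.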